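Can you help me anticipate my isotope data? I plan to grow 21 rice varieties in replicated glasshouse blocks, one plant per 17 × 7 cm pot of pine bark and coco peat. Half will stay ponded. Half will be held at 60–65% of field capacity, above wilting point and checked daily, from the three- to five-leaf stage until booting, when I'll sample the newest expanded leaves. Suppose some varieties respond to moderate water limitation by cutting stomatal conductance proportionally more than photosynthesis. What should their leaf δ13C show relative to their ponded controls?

In a C3 plant such as rice, discrimination against 13C follows the ratio of intercellular to ambient CO2, approximately as Δ = 4.4 + 22.6 × Ci/Ca, in parts per thousand. If conductance falls proportionally more than photosynthesis, Ci/Ca drops, and the plant discriminates less against the heavy isotope.

Carbon fixed before treatment could dilute that signal if it made up much of the sampled leaf. Here, though, the deficit runs for weeks from the seedling stage, so the newest expanded leaves at booting will be built almost entirely from carbon fixed under treatment. Both treatments also share the glasshouse air, so its isotopic composition cancels in the comparison.

Those varieties should therefore have higher, meaning less negative, leaf δ13C than their ponded controls, reflecting greater intrinsic water-use efficiency. As a rough guide, a fall of 0.05 in Ci/Ca gives a rise of about 1‰, for example from −29‰ to −28‰.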